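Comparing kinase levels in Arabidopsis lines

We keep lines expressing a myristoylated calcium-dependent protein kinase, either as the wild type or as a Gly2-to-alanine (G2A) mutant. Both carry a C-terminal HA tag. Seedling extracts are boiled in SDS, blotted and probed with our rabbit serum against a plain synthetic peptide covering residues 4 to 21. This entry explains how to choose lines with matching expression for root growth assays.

1. Match the lines by their anti-HA signals. The peptide serum may be almost blind to myristoylated kinase, even after boiling and although its immunogen omits Gly2. Trusting it could pair a strong wild-type expresser with a weak mutant.
2. Check the serum before any quantitative use, because evidence for this masking is thin and sera may differ. Use G2A as the unmodified standard. Confirm full modification of a wild-type standard by intact mass, where myristate adds 210 Da.
3. Probe dilutions of both standards with both antibodies. Strong HA signal beside weak peptide signal points to masking rather than poor loading or transfer.
4. If nearby cysteines can be palmitoylated, include cysteine mutants with and without G2A, because losing Gly2 usually removes palmitate too.
5. Within the linear range, divide peptide signal by HA signal and normalize to G2A, which corrects for the amount loaded. A wild-type value near one means that the serum measures total kinase. A value near zero means that it reports only unmyristoylated kinase.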